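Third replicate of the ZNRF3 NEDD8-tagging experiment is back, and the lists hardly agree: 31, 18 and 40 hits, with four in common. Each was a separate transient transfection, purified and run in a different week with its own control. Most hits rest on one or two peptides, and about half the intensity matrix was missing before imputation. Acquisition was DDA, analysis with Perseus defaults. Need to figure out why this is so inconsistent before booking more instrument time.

My likeliest problem is too little material: DDA samples weak peptides erratically, and imputing half the matrix turns dropouts into hits. Transfection and batch differences probably add to that.

Before booking, I'll do the following:

- Reanalyze without imputation, requiring two peptides and detection in all three bait runs, paired with each week's control. Proteins absent from controls get a separate list.
- Compare NEDD8, cullin and ZNRF3 intensities. Variable cullins suggest tagged NEDD8 delivery or purification, while variable ZNRF3 alone suggests bait expression.
- Check whether the four shared hits are just bait and NEDD8 machinery.

Then I'll scale up about threefold, ideally with stable inducible cells, and freeze four replicates to purify together. If a pilot blot looks strong, I'll run them in one randomized block using DIA.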